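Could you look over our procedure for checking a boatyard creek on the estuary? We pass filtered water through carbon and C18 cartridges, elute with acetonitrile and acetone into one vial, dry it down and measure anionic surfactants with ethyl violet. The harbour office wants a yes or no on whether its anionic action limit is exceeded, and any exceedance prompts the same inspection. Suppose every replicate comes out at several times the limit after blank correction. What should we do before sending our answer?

In that case your usual procedure is enough, and you need only the ordinary quality checks.

The step I looked at twice was collecting both eluates in one vial. There is estuarine water in which combining C18 and carbon eluates before drying gives lower anionic, cationic and nonionic readings than assaying them separately and adding the results. Cationics can even go undetected. That matters when surfactants are near the detection limit, when you want to call a class absent, or when the concentration itself is the result. For such work, you would dry each eluate separately, assay each and add.

Your readings, though, would already be several times the limit, and you only have to say whether it is exceeded. Anything lost by pooling would put the concentration further above the limit, so it could not reverse your answer.

Go ahead as follows.

1. Extract your replicates as usual, recording the volume of water, and take procedural blanks through the same steps.
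2. Combine each sample's eluates, dry them and redissolve the residue in a measured volume of water. Use the same volume for the blanks.
3. Run the ethyl violet assay alongside fresh anionic standards. Dilute and repeat any extract that falls above the calibration range.
4. Convert absorbance to concentration, allow for any dilution and subtract the procedural blank.
5. Multiply by the extract volume and divide by the volume of water extracted to obtain the concentration in the creek.
6. Confirm that the result uses the same units and reference surfactant as the limit, and that the margin is well beyond the scatter among replicates.

Separate extracts would double your assays and lead to the same inspection. With the margin you describe, keep the single vial and tell the harbour office that the limit is exceeded.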